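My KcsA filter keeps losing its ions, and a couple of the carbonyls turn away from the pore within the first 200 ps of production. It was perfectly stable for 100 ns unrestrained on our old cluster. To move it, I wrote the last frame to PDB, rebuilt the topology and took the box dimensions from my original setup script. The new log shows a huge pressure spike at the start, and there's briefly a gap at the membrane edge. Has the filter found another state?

This is almost certainly a restart artifact. Your coordinates came from an equilibrated box, but you gave them the original dimensions, which explains the membrane gap and pressure spike. The resulting jolt probably dislodged the ions. KcsA carbonyls do flip, especially when the filter loses potassium, but this run isn't evidence for another state. I'd discard it and redo the transfer.

1. Recover the box belonging to the final frame. Ideally, use the original checkpoint or restart files, which also preserve velocities (in NAMD, you need the .coor, .vel and .xsc files). Otherwise, read the box from the last trajectory frame or log. Trust the PDB's CRYST1 line only if it matches.

2. Reuse the original topology and parameters. Rebuilding can silently reset protonation states, and Glu71 should be protonated in all four subunits to maintain its interaction with Asp80. Check the potassium parameters too, including any carbonyl NBFIX terms, and keep the same cutoffs and pressure coupling.

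3. Inspect the starting frame with its periodic images displayed. The membrane should be continuous, and the filter ions, intervening waters and waters behind the filter should all have survived the export.

4. If you only have the PDB, set the correct box, minimize briefly and assign new velocities. Restrain the protein backbone and filter ions at about 5 kcal/mol/Å², run 100 to 200 ps at constant volume, then release gradually over 2 to 5 ns with semi-isotropic pressure coupling. If the box is lost too, estimate it from the water coordinates and hold the restraints until area and volume settle.

5. Run 5 to 10 ns unrestrained, watching ion occupancy and the Val76 and Gly77 backbone angles. Instantaneous pressure normally swings by hundreds of bar, so judge the restart by whether the box stays within its old range.

If the filter still fails, compare single-point energies for identical coordinates and box under the old and new setups. An electrostatic mismatch points to charges or PME settings, and a van der Waals mismatch to NBFIX terms or cutoffs.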